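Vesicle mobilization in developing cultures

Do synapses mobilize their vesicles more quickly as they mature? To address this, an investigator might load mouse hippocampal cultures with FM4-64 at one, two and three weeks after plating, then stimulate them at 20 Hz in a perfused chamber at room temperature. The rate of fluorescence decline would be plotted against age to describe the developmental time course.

Fluorescence falls only when released dye leaves the bouton, so slow clearance could distort an age trend. Qualitatively, the scavenger Captisol accelerates FM4-64 destaining in these cultures, but laboratories' results conflict and a local test is needed. At each age, interleave FM4-64 and the faster-departing FM2-10, both with and without 1 mM Captisol throughout washing and stimulation, and compare fractional loss rates. Uniform rates justify perfusion alone. Where Captisol brings FM4-64 up to an unaffected FM2-10 rate, use it at all ages before interpreting the trend.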